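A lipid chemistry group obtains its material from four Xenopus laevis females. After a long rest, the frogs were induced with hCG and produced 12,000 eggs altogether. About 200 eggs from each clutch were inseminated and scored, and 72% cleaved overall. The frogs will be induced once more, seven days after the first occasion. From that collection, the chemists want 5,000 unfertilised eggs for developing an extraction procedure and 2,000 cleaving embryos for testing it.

**Question 1. A student suggests halving the egg forecast because the ovaries have had little time to refill. What should the forecast be?**

It should stay at about 12,000. Although an oocyte takes weeks to grow, the ovary holds all stages at once, and one ovulation does not noticeably restrict another a week later. Halving the forecast would wrongly suggest that more frogs are needed. The 5,000 unfertilised eggs require no allowance for cleavage.

**Question 2. How many eggs should be inseminated, and can both requests be met?**

Dividing 2,000 by 0.72 gives about 2,800, but this assumes that the second clutches fertilise as well as the first. They may not, so plan on roughly two-thirds of the earlier proportion. With E as the embryo target and p as first-session cleavage, eggs required = E / (0.65 × p). Here that is 2,000 / 0.468, or about 4,300 eggs, needing about 1.5 times the dishes. Both requests together take 9,300 eggs, which fits the forecast. Had the total exceeded the supply, the remedy would be additional females.

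Draw on all four clutches and keep them separate, because individual yield and cleavage are highly variable. Score the first dishes early, while more eggs can still be fertilised.

**Question 3. How far can the group trust this plan, and how can it be improved?**

The repeat egg yield is the firmer part. The factor of 0.65 rests on limited evidence, may overstate the loss and is an extrapolation at high starting rates such as this one. The group should record cleavage over several cycles and substitute its own second-session mean divided by its first-session mean. Rested females fertilised on the same day with the same sperm help separate a re-induction effect from a poor session.

The schedule needs ethical approval and three months of rest afterwards. The plan should not be assumed to hold for continuous weekly induction, lifelong use or other species.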